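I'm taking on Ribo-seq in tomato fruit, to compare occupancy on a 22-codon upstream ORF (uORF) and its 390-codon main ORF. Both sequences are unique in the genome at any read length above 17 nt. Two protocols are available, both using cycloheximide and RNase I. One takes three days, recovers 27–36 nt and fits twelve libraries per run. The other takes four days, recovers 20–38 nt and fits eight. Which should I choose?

Ambiguous mapping is the standard complaint about shorter reads, but both of my targets are unique at every length on offer.

The more serious difference is that the protocols admit different populations of molecules. When a molecule's size reflects its state, choosing a size also chooses a state. Any place where the excluded state is common will then seem emptier than it is.

For ribosomes, an occupied A-site gives about 28–36 nt and a vacant one about 21–25 nt, and cycloheximide doesn't abolish the latter. In Arabidopsis and maize, short footprints can be enriched at starts, through roughly the first 25 codons and at stops. My entire uORF fits within that zone, whereas most of the main ORF lies outside it. The quicker protocol could therefore understate the uORF's relative occupancy and lead me to dismiss it.

For tomato this is only a suspicion. The pattern comes mainly from one lab, others report mixed results, and the bias might be small. But only the second protocol lets me find out.

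I'll take the extra day and collect 20–38 nt. To define the classes in fruit, I'll plot read ends at stop codons, expecting shared 5′ ends and 3′ ends about 8–12 nt apart. I'll test the short class for periodicity, without treating a small peak as failure. Then I'll work out per-codon density for short, long and pooled reads in both ORFs, and report how far pooling moves the ratio.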